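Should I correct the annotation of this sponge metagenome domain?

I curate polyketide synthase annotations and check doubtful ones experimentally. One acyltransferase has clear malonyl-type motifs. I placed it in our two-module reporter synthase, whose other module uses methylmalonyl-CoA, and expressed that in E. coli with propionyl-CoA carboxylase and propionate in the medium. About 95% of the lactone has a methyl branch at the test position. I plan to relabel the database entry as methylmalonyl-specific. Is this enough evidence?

No, record it as undetermined for now. Your reporter responds to both the enzyme and the substrates available to it:

desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA]

Here S is the selectivity of the whole module. Propionate raises the denominator, whereas malonyl-CoA is tightly regulated, spent on fatty acids and depleted in stationary phase. A correctly annotated malonyl domain could give your result. To tell, you need to change the supply.

1. Equip the host with the malonate importer matC and the malonyl-CoA ligase matB from Rhizobium trifolii. Feeding malonate without them does little. Integration at a neutral site under lacUV5 saves a plasmid. The alternative importers MadLM and MdcF can be toxic when induced.
2. Set up the original and matBC hosts, each with and without malonate.
3. Grow them in rich defined medium to an OD600 of 0.6 and cool to 18 °C. Add 0.1 mM IPTG and 20 mM propionate to all cultures, since your other module still needs methylmalonyl-CoA. Give the malonate cultures 20 mM neutralized sodium malonate, and incubate everything for six days.
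4. If you need to adjust the dose, vary malonate at constant propionate and follow titre and growth. High doses slow the cells.
5. Quantify both lactones, and report their titres and molar ratio together with the host and feed. Look for a rise in the desmethyl titre that depends on both matBC and malonate.
6. Assess the domain from the supplemented cultures. If the ratio hardly changes, first verify by LC-MS that malonyl-CoA increased.

The ratio can move more than a hundredfold, enough to reverse your conclusion. The evidence for that size is narrow, so let your own controls show how this domain responds. If methyl product still dominates with ample malonyl-CoA, then annotation, folding and ketosynthase gatekeeping deserve a closer look.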